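Can one treatment both lower and raise a response? In mixed blood cultures, natural killer cells kept in low oxygen trail controls in interferon production after three days, but lead after seven, probably because the controls divide and lose output. When a comparison shifts with time, the moment of reading can decide its sign.

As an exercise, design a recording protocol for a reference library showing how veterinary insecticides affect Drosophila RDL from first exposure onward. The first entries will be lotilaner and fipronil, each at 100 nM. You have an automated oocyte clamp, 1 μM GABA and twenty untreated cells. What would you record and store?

The solution starts from the fact that exposure sets off a changing response. Pulse number takes the place of culture day, although here the treated response itself changes, so watching the control more closely won't suffice. Storing only a final value would label both drugs as simple inhibitors.

In fact, for reasons still unproven, lotilaner arriving with low GABA increases the first peak to around 130% of control, then depresses later ones to around 70%. Fipronil inhibits throughout.

Use each cell for one drug. Deliver five 30-second GABA pulses, starting one every minute, then five with drug added simultaneously. Store each pulse's peak and final current as percentages of the last control's values. Never pool successive pulses, since lotilaner's first two would roughly cancel.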